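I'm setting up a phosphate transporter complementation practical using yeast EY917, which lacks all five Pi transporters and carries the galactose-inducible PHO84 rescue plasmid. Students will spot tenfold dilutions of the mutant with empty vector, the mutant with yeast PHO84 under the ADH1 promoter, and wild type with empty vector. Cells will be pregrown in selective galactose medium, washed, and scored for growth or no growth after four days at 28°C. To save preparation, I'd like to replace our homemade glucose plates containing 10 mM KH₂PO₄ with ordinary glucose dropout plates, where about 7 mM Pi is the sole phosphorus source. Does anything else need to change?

In the galactose preculture, every mutant cell makes Pho84 from its rescue plasmid and takes up phosphate. Washing removes the outside supply of galactose, and landing on glucose represses that promoter. The empty-vector cell still carries some transporter and stored polyphosphate, so it may divide a few times before stalling.

Could students mistake that for complementation? It may leave a haze in the densest spot, but inherited reserves cannot sustain colonies down a tenfold dilution series over four days. The same carryover occurs on your homemade plates, so the substitution gives no reason to add a starvation step.

What does that cell find on the new agar? It meets about 7 mM phosphate instead of 10 mM, which makes any residual uptake no easier. Organic phosphorus could offer a way around the missing transporters, but you have specified Pi as the sole source. The negative control should therefore stay negative.

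The cell carrying ADH1-driven PHO84 keeps making transporter on glucose. Is there enough substrate for it? Pho84 has an affinity in the micromolar range, so both concentrations are far above saturation. Abundant phosphate represses the native PHO84 promoter, which this construct does not use. It can also promote removal of the protein from the membrane, but that pressure is already present at 10 mM and should be no stronger at 7 mM. Wild type, meanwhile, is on the medium routinely used to grow it.

Does anything else in the agar matter? Ordinary dropout medium is mildly acidic, which suits proton-coupled uptake by Pho84, and supplies ample potassium despite the smaller amount of KH₂PO₄. With the dropout matching your existing selection, the plasmids are maintained as before.

Switch to the ordinary glucose dropout plates and leave the rest of the practical unchanged. Students should see wild type and the complemented mutant grow, while the empty-vector mutant fails to form colonies.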